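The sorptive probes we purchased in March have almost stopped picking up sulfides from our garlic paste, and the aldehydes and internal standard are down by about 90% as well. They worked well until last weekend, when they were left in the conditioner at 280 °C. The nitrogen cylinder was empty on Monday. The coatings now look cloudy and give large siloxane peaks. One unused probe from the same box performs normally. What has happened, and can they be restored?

The coatings have almost certainly oxidized, and they can't be restored. When the nitrogen ran out, air reached the probes at 280 °C. Silicone tolerates that temperature under inert gas, but prolonged exposure to oxygen breaks and crosslinks the polymer. That explains the cloudiness, siloxane peaks and loss of all your analytes together. The normal response from the unused probe effectively clears the instrument, samples and original batch.

Replace all the probes that were in the conditioner. Further baking or solvent washing might reduce the bleed, but won't repair the coating. I wouldn't rely on the internal standard to correct for a 90% loss either, because the damage will vary between probes and affect compounds differently. Repeat any samples extracted with them since the weekend.

Keep the damaged probes out of the desorber, and run an empty tube to see whether they have contaminated it. If siloxanes remain high, bake out the trap, flow path and column within their limits, then repeat the blank. Replace the liner or trap if the background persists. Clean the conditioner's holders too, and once you have restored the nitrogen and checked for leaks, run it empty before loading anything new.

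Your good probe can cover urgent samples while you wait. Run a blank after reconditioning it, since garlic sulfides carry over readily. Headspace SPME is a reasonable stopgap if you need more throughput, though it requires its own calibration. When the replacements arrive, compare them with the good probe using the same standard, and recalibrate.

For future conditioning, purge for 10 to 15 minutes before heating, use a timer set to the manufacturer's recommended duration, and keep nitrogen flowing until the probes are cool. Check the cylinder before each cycle, and if the conditioner must run unattended, fit a cutoff that stops the heater when gas flow fails.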